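An old pika dropping can pass for a fresh one. I've been reading how such slips, along with misplaced calls, add up over repeated surveys until vacant plots seem inhabited. Ecologists respond by grading records and giving each sign its own false detection rate. What I take from this is that a detection means little until I know how often it occurs with nothing there.

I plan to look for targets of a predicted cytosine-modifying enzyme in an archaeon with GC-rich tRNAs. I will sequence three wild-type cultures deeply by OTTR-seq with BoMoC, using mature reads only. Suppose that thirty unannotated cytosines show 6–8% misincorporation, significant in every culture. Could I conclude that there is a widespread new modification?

Unmodified cytosines are my uninhabited plots, and I am visiting a great many. A modest mismatch rate is my doubtful dropping. In this protocol, apparently unmodified C and G often exceed 5% and pass even a base-specific test, and replicates share those errors. I could be assigning an enzyme to background. Unannotated sites can be real, but these rates wouldn't establish it.

I'll grade my evidence too, though with empirical cutoffs in place of the ecologists' fitted model. High confidence needs an adjusted p below 0.05 against the base's background, and more than 10% at C or G, against 5% at A or U. All thirty would be reported only as moderate-confidence candidates.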